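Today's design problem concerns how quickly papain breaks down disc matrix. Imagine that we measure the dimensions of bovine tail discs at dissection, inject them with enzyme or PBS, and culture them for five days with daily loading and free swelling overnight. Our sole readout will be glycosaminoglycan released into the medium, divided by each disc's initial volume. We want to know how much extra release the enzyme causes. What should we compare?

If we were judging dehydration, we would want fresh discs too. Control outer annulus can swell in culture, making treated tissue seem dry, and because labs differ on this, we would check our own controls.

But look at our denominator. Volume is fixed before culture begins, so water that the annulus gains later never enters the calculation. What we must subtract is the glycosaminoglycan that escapes without enzyme, and the cultured PBS discs supply exactly that. Go ahead and compare cumulative release per initial volume between papain and PBS, accounting for animal.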